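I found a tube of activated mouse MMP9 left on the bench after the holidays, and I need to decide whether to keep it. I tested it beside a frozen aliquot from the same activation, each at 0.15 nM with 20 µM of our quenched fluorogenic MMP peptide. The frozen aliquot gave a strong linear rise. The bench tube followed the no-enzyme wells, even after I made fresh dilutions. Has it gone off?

Yes, treat it as having lost its useful activity. A flat trace can wrongly condemn mouse MMP9 when the substrate is human DQ-collagen IV, which limited evidence suggests it does not detectably digest at 1 nM. You used a peptide that your frozen mouse aliquot readily cleaves, so that explanation does not apply.

Subtract the blank slope from both sample slopes and divide the bench value by the frozen value. If the bench slope falls within blank variation, record activity as undetectable. Discard that tube and continue with the frozen stock.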